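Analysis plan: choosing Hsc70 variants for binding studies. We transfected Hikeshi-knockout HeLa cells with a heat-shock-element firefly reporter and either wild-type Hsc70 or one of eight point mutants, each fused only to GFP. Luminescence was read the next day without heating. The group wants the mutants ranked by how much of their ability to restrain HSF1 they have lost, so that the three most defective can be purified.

The existing plates cannot support this ranking. Without Hikeshi, extra Hsc70 stays mostly cytoplasmic, while HSF1 is mostly nuclear. Even wild-type Hsc70 may then raise the light, possibly by preserving firefly luciferase, its cytoplasmic client. An inactive mutant could give the dimmest well and be ranked the best repressor.

We will therefore rebuild all nine constructs with a classical nuclear localization signal, which bypasses Hikeshi through importin-α/β. After confirming nuclear accumulation, we will titrate each and compare them at matched expression. Untargeted and export-tagged wild-type Hsc70 will control for compartment, and restored Hikeshi will provide an independent rescue.

At each dose, R will be reporter light divided by light from the same luciferase expressed constitutively in parallel wells. Repression will be 1 − R(variant)/R(GFP alone). The three weakest repressors will go to purification, provided that they also lower HSPA1A and DNAJB1 transcripts less than nuclear wild-type Hsc70 does.

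Enzyme stabilization remains an untested explanation. We will check whether untargeted Hsc70 increases the fraction of constitutive luciferase activity surviving two hours in 25 μg/ml cycloheximide.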